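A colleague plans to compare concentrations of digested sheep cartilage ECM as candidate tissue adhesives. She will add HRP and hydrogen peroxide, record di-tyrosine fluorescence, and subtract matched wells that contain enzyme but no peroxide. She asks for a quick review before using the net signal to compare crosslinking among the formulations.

Her blanks never experience both reagents together. In bovine meniscus digest, that combination lowers fluorescence for about ten minutes, which peroxide-free blanks and starting values miss. Cartilage may behave likewise.

She should compare treated cartilage-only triplicates with water-for-peroxide controls, reading before addition, just afterward and every 2 minutes for 30 minutes, alongside silk. If cartilage dips below controls beyond replicate scatter, she should zero at its minimum, an as yet unvalidated adjustment, and report the drop. If it doesn't and silk rises, she should keep ordinary subtraction.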